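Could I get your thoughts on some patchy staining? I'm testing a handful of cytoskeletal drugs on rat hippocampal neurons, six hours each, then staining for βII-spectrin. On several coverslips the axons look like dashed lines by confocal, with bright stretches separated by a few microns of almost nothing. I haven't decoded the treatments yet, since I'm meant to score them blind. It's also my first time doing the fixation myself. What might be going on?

The first thing I'd suspect is that those axons have beaded or fragmented, either from a drug or during fixation. Six hours with some cytoskeletal drugs can do that, but so can cold washes or a few seconds of drying.

The quickest check is to look at the gaps in phase, DIC or a tubulin counterstain. If the axon is broken or beaded, it was damaged. If it runs smoothly through, you may have real local spectrin loss, which is worth scoring. Take a short z-stack too, because axons weaving out of one confocal plane look dashed, and a projection will fill them in.

Score everything blind now, recording gap length, gaps per 100 µm and axon continuity. Then decode, or ask a colleague to check whether the affected coverslips include vehicle controls. Dashed controls implicate handling or culture health, especially if the damage follows fixation order or sits near coverslip edges. Clean controls with dashes confined to particular treatments point to the drugs, so repeat those at lower doses and for one to two hours. If jasplakinolide is in your panel, 10 µM can leave spectrin gaps in unbroken sensory axons, though that may not hold for hippocampal neurons.

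Next time, photograph the live cells just before fixing, which shows whether the damage was already there. Use fresh 4% PFA with 4% sucrose in PBS at 37°C for 10 to 15 minutes, skip the prewash, and exchange one well at a time, pipetting down the wall. Permeabilize in 0.1% Triton for five minutes.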